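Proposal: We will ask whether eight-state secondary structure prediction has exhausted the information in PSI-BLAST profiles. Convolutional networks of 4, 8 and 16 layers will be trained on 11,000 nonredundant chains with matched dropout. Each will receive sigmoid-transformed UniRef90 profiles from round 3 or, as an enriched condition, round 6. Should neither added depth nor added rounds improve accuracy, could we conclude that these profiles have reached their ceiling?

Review: The argument assumes that collecting more widely always enriches a description. Yet when a procedure admits progressively less similar cases, their shared traits can crowd out what distinguishes the original. Usefulness may peak early, and two measurements taken beyond a peak cannot locate it.

Both proposed conditions may lie on that downward slope. Rounds 3 and 6 recruit distant family members whose local conformations can depart from the query's, probably weakening the signal. Extra layers cannot be counted on to restore what the input has lost. The authors could thus obtain exactly their supposed result and announce a ceiling that a cheaper search exceeds.

Earlier profiles can be the better predictors of secondary structure. Stacking rounds 1 and 2 can gain one to two percentage points over round 3, while successive later rounds fall further behind. Experience across laboratories is inconsistent, which is a reason to include the comparison here.

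I request three more inputs: round 1, round 2, and both concatenated into 40 profile features. Use `-save_each_pssm` and `-save_pssm_after_last_round`, since otherwise the final saved matrix lags a round behind. Test raw log-odds as well, although their advantage over the sigmoid is small and less certain. Select on validation data, with several seeds and a bootstrap over chains, and base any claim about limits on a single evaluation of the best input, using test chains below 25% identity to all the rest.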